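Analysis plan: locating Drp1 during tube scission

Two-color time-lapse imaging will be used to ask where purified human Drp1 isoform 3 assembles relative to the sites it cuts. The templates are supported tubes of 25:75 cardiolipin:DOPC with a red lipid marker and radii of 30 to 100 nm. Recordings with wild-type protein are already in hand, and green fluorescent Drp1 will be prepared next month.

Unlabeled Drp1 can sever tubes while its fluorescent partner is inactive. Each candidate will therefore be assessed undiluted, against wild type. It must remain on washed tubes and hydrolyze GTP clearly faster with cardiolipin liposomes than without.

We will avoid routine Alexa 488 maleimide labeling, which virtually erases that stimulation. BODIPY-FL iodoacetamide can retain it but risks aggregation. GFP costs activity at either end, and laboratories disagree on the better one, so we will check both. If C-terminal mEGFP qualifies, we will image 0.5 µM with 0.5 µM unlabeled protein.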